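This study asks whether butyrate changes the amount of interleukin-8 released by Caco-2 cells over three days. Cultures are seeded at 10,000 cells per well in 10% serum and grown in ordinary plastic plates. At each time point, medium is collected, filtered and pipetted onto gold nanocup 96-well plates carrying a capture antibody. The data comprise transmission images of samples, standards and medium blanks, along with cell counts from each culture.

Analysis will follow the usual immunoassay route. When Caco-2 cells must themselves grip the gold, weak adhesion and light seeding reduce the signal, and polyethyleneimine coating with 20,000 cells per well can help, although reports differ and a local check is needed. Here only filtered medium reaches the sensor, so neither change is called for. We will subtract matched medium blanks, fit the standard curve, interpolate concentrations and normalise to cell count. Spiked samples will confirm recovery, and treatments will be compared across independent cultures.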